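Does applying a reagent mean that all the intended cells respond?

It doesn't in cultures given several plasmids together. Many cells display one plasmid's marker without expressing the full set, for reasons not yet understood. Counting all of them as successes makes each fully expressing cell seem less productive.

Nor does it in the young mouse cortex, where a small deposit of tracer fails to label the first-born neurons. Classifying by elimination puts them with the wrong group. The shared error is to assume coverage without measuring it.

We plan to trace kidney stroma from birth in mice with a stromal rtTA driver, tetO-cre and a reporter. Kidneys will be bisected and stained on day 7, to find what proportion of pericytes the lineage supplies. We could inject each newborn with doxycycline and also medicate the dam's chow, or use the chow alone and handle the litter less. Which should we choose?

A proportion like this depends on reaching the whole starting population, because every escaper subtracts from its apparent output.

- The dose offered corresponds to the plasmid mixture or tracer deposit.
- Stromal cells that never recombine correspond to partial expressers or missed neurons.
- The resulting error is too little credit for the lineage, with its pericytes attributed elsewhere.

Favour injection. In newborn lung, chow alone is much less efficient by one laboratory's unquantified account, probably because little drug travels through milk. Kidney and a different driver may behave otherwise, so compare the routes in a pilot. Give pups 100 mg/kg intraperitoneally on their day of birth and maintain the dam on 625 mg/kg chow. Accept chow alone only if it labels driver-expressing cells just as completely.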